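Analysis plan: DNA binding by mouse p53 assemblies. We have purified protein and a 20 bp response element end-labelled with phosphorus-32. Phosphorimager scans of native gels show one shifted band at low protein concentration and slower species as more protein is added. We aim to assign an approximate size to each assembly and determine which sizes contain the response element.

Fix the binding reactions mildly with glutaraldehyde, separate them by cold SDS-PAGE, and locate the radioactivity against protein markers. Native mobility mixes charge, shape and mass, so it cannot supply sizes. Although glutaraldehyde reacts poorly with duplex DNA, fixed p53 carries a short duplex through SDS, so the label identifies DNA-bearing oligomers.

After 15 minutes of binding at 25°C, we will fix for 20 minutes in 0.025% fresh glutaraldehyde, add SDS buffer without heating, and run a 4–12% MOPS gel at 4°C. Free probe may enter the tank buffer, which will be treated as radioactive.

We will align the phosphorimage with the protein stain. Label near 260 kDa will be scored as DNA-bearing tetramer, and each further step of 200–250 kDa as another tetramer. Since this approach is established with dye labels, fixed, unfixed and probe-only lanes will verify retention of our probe. Unlabelled specific and nonspecific competitors will test specificity. The retained fraction is unknown, so counts will not be converted to affinities.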